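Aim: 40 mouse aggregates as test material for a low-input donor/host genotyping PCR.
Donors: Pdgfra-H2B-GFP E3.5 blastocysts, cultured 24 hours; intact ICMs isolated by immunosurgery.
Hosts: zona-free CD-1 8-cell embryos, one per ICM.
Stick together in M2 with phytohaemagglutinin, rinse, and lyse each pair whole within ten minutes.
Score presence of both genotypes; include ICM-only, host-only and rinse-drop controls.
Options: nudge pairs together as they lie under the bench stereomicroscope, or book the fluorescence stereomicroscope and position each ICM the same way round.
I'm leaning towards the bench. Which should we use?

Each pair is lysed whole within ten minutes of contact, so the PCR receives the DNA of one ICM and one 8-cell embryo, however they were arranged. The fluorescence microscope would be worth booking only if that arrangement could alter what reaches the tube.

After 24 hours of culture, the ICM may well have a distinct face, with GFP-positive primitive endoderm covering the side that bordered the cavity. Which face touches the host could matter in a developing chimaera, where cells must mingle, sort and contribute to lineages. Ten minutes allows no meaningful incorporation, proliferation or selective loss, however, and both faces carry the same genome. The reporter allele amplifies equally from cells that express it and cells that do not.

Orientation might conceivably affect adhesion, since endoderm and epiblast present different surfaces. Here the attachment comes from phytohaemagglutinin, which binds sugars widely distributed on cell surfaces, and it need only survive a rinse and a transfer. Both partners are visible in transmitted light, so a pair that separates can be noticed and rejoined during ordinary handling. Fluorescence is likewise unnecessary for telling a compact ICM from an embryo made of eight large blastomeres.

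The donor will probably supply more genome copies than the host, and the ratio will vary between pairs. Rotating the ICM cannot change that ratio, and the score is the presence of each genotype, with no estimate of proportions. Any host dropout at this input is part of the assay performance being tested. Stray DNA from immunosurgery could produce a misleading donor signal, but the rinse-drop control addresses carryover, while the ICM-only and host-only samples show whether each genotype is detected specifically.

Positioning 40 ICMs would therefore add booking time and manipulation to standardise a feature that lysis erases. Use the bench stereomicroscope and nudge the pairs together as they lie.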